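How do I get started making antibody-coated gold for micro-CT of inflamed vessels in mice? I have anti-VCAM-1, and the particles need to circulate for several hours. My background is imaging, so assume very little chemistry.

I'd buy gold already coated with PEG, a polymer that slows clearance, and attach the antibody covalently. Choose 15 to 20 nm spheres with roughly 5 kDa PEG, mostly methoxy-ended with some carboxyl ends for coupling. Practice with a small NHS-activated gold kit, which needs little more than mixing.

Check feasibility before buying in bulk. Gold gives only a few tens of HU per mg/mL, and mice commonly receive 5 to 20 mg each, whereas ordinary colloid contains about 0.05 mg/mL. A labeled endothelium is also much thinner than a voxel, so sensitivity is your main risk. Scan a gold dilution series in agarose at your intended settings first.

For coupling, confirm that your antibody recognizes mouse VCAM-1 and is free of BSA and gelatin. Use a desalting column to remove Tris, glycine or azide, which interfere. Activate the particles with fresh EDC and sulfo-NHS in MES buffer at about pH 5.5 for 20 minutes, using the supplier's amounts. Wash quickly, add antibody in phosphate buffer at pH 7.4, and mix for two hours. Quench with Tris, wash, and concentrate in sterile saline. Aim for just a few antibodies per particle, since heavy loading speeds clearance. Offering 50 to 100 µg per mg of gold is a reasonable start.

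The product should stay red in serum, with its absorbance peak shifting only a few nanometers. Purple or blue means clumping. Confirm binding to TNF-stimulated mouse endothelial cells against unstimulated cells and isotype-antibody particles, and check endotoxin before injecting.

Pilot in a few mice with 100 to 150 µL by tail vein, scanning beforehand, immediately, and at 1, 4 and 24 hours. Heart blood gives you the circulation time. Wall signal is only interpretable once blood signal falls, so add 48 hours if needed. Include isotype particles in diseased mice, since inflamed vessels also trap gold passively.

Save the vessels for gold measurement by ICP-MS. If targeting works but CT misses it, try high-resolution ex vivo CT, or radiolabel for SPECT or PET.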